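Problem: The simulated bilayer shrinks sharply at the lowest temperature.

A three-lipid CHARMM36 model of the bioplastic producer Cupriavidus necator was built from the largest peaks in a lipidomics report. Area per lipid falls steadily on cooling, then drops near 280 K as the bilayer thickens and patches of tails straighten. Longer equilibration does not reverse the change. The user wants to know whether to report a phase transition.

Rule out the shortened lipid list first. Selecting the largest peaks can inflate saturation, and it discards the assorted chain lengths and kink positions that help keep a cold membrane fluid.

1. Total the saturated, unsaturated and cyclopropanated chains over the entire report.
2. Calculate the model's share of each as Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is mole fraction, nᵢ counts chains of that class and Nᵢ counts all chains in the lipid.
3. Correct any mismatch while holding headgroup proportions fixed. Give one species two kinked chains if necessary.
4. Replace 18:1 Δ11 with oleoyl, 18:1 Δ9, even if saturation was already right. Its bend lies nearer mid-chain and loosens packing, compensating for the missing variety. Use cy17:0 cis-9,10 for cyclopropanated chains.
5. Rerun the temperature series beside a full-composition model, with microsecond replicates at the cold end. Compare the values and slopes of area, thickness and trans dihedral fraction.

A bend found only in the small model points to an artifact. This remedy has had mixed results across labs, so accept it only after the last step.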